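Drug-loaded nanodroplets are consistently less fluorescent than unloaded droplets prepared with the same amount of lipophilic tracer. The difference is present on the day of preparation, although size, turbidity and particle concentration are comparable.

The likeliest explanation is that the drug quenches the tracer, perhaps directly or by crowding it into aggregates. Packed into the same droplet, they can interact even when their spectra are far apart. To check, dissolve equal amounts of both formulations in at least 20 volumes of ethanol or another suitable solvent, then compare fluorescence and absorbance spectra. Include tracer alone and tracer plus drug as controls.

1. If fluorescence becomes equal, the tracer is present but dimmer inside loaded droplets. Reduce the tracer two- to fivefold, which helps with crowding, or change dye if the gap persists. Scan the intact droplets' emission too, since a shifted peak may only need different wavelengths.
2. If fluorescence and tracer absorbance both remain lower, less tracer was probably incorporated. Look for dye on filters and tubes, premix it with the lipid or oil, and lower the drug load or add surfactant.
3. If the drug absorbs at your excitation or emission wavelength, it may be screening the light or accepting energy from the tracer. These effects also ease in solvent, but only screening fades when intact droplets are diluted in buffer. Keep absorbance below about 0.1, or move to a longer-wavelength tracer.

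Even closely related dyes can differ: in perfluorocarbon emulsions, curcumin can dim DiD yet spare DiR, so try DiR first with that drug. This may not hold for other drugs or carriers, so check any replacement in matched loaded and unloaded droplets.

A reproducible difference needn't hold up uptake or biodistribution work. Extract the tracer from your samples and read it against a separate standard curve for each formulation, prepared in the same cell or tissue matrix.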